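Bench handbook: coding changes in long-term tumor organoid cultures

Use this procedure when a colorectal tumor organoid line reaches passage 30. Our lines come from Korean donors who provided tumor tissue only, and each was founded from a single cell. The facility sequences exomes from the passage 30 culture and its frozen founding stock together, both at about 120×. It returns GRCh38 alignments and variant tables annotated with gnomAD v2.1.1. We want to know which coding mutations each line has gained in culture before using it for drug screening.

Use the standard paired comparison, with the founding stock as the reference sample. The supplied annotation is adequate.

Database release becomes important when population frequencies are what separate inherited variants from tumor mutations. Common alleles absent from an old release then survive as false discoveries, and several current resources must be combined. Here the founding stock has been sequenced. It contains the donor's inherited alleles that the line carries, so the comparison removes them however incomplete gnomAD may be.

1. Confirm that the two samples have matching SNP fingerprints. A swap would make another donor's variants look newly acquired.
2. Run the paired caller with passage 30 as the test sample and the founder as its control. Comparing reads directly is safer than subtracting variant tables, because a variant can be present without having been called.
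3. Apply the usual depth requirement to both samples. List poorly covered founder sites as unresolved, since a few reads cannot establish absence.
4. Apply the routine base quality, mapping and strand filters. Sequencing artifacts can appear in just one member of a pair.
5. Retain coding and splice variants that are well supported at passage 30 and lack credible support in the founder. An allele fraction near 50% is no reason for rejection, because a new heterozygous mutation reaches that level when its clone takes over.
6. View the reads for indels and for changes in genes relevant to the screen. These calls are the most likely to be misaligned or to affect the decision to use the line.
7. Record the changes as gained since founding, with their allele fractions. This wording matches the comparison, which does not determine whether variants shared by both samples were inherited or arose in the original tumor.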